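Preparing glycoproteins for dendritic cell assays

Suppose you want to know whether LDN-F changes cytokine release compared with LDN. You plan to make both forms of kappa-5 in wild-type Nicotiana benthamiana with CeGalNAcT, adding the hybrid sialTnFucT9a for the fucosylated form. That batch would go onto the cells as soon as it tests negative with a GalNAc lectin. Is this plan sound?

The plan needs two changes before any cells are treated.

1. Substitute schistosome FucTD or FucTE, because they give chiefly LDN-F here. The hybrid gives limited LDN-F plus substantial fucosylated terminal GlcNAc, so a cytokine response could belong to either glycan.
2. Verify the new combination once by mass spectrometry, before and after glycosidase digestion, because a negative lectin test cannot separate masked from missing GalNAc.

A resistant peak 203 Da below LDN-F marks the unwanted product. Start the cell assay only when that peak is absent and LDN-F dominates.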